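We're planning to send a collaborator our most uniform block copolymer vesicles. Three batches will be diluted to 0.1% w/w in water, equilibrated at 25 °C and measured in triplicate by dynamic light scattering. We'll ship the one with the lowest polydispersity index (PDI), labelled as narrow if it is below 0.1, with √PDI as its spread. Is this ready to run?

Multiple scattering is the usual concern, but your dilution should take care of it. I'm more troubled that a label describing the whole population will come from a signal supplied mostly by its brightest members. A statistic of that sort can repeat beautifully while missing much of the variety present.

Here small spheres contribute little light and aggregates contribute a lot, which probably accounts for PDI's habit of misjudging similar batches. You could ship a broad mixture reading 0.08 and leave a much tighter batch reading 0.13 on the shelf.

Change the selection step first, because a PDI below 0.1 cannot justify "narrow" and √PDI cannot supply the spread. Look at every candidate by transmission electron microscopy for mixed morphologies. Then record small-angle X-ray scattering at about 1% w/w and fit a vesicle model, including smearing and separate radius and thickness distributions. Ship the vesicle-only batch with the lowest relative standard deviation in radius, and put that figure on the label.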